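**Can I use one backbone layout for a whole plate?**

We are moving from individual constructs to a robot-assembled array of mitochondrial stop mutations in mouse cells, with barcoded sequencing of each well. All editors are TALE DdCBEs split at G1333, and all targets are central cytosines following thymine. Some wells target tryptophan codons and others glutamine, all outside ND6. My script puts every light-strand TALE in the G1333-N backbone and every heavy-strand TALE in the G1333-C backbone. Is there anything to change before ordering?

**Best answer:** Make the script choose backbones per target. Each well still contains an enzyme whose orientation influences which strand it edits. Your layout suits the glutamine sites, but could make good tryptophan sites look like failures.

Always give G1333-C to the TALE recognizing the strand opposite the cytosine:

- Your tryptophan wells edit the heavy strand, so they need G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE.
- Your glutamine wells edit the light strand, so they can stay as they are.

The rule has only narrow testing, so include reciprocal wells and sequence sorted cells after a week. Don't extend it to G1397 splits or cytosines at the spacer's edge.

For your best pairs, sequence the entire mitochondrial genome. Divide mean non-target cytosine-to-thymine frequency by that in untreated wells. Where it is high, turn expression down by adding a hammerhead ribozyme between the stop codon and polyadenylation signal, linking the monomers with T2A, or both. That can get you near background, but confirm that enough target editing remains.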